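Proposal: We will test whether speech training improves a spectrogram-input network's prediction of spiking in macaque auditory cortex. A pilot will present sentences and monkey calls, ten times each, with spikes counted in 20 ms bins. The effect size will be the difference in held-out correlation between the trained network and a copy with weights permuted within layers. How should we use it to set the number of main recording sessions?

Review: The session count depends on a difference whose lower term comes from disarranging a finished model. Such a difference combines what learning added with whatever the disarrangement destroyed. Default initial weights are usually small and transmit most input information. Trained weights tend to be larger, and in random positions they probably push units into saturation.

The permuted copy may therefore predict spiking worse than the spectrogram it receives. Your pilot would overstate the effect, and you would book too few sessions to detect the real benefit, which tends to be modest with spectrogram input. Limited evidence suggests that the penalty is especially large for monkey calls, so a single correction may not serve both stimulus sets.

Before calculating power, instantiate the architecture with its default initialization under several seeds. Keep fixed preprocessing identical, and import neither trained weights nor normalization statistics. Fit the same regression, with the same lags, to the input spectrogram, and confirm that the early untrained layers score about as well. A large deficit calls for an inspection for saturated or silent units. Then estimate trained minus re-initialized, and its variability, separately for sentences and calls, and schedule enough sessions to detect those differences.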